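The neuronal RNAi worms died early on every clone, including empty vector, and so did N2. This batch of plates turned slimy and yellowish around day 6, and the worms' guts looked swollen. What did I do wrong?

This is almost certainly bacterial contamination of the plates. Slimy yellow growth and swollen guts suggest something colonizing the intestine, and the deaths in N2 and empty vector clear both your clones and the neuronal strain. Discard the run, since censoring won't rescue it.

The likely sources, in order, are:

1. The plates or a shared additive were contaminated. Old carbenicillin, or adding it to hot agar, makes this easier. Pour a fresh batch with new filter-sterilized stocks, adding 25 to 50 µg/ml carbenicillin and 1 mM IPTG once the agar is about 55°C. Store the plates at 4°C and use them within two weeks or so.
2. The worms carried it in. This becomes likelier if both strains came from the same maintenance plates or were washed in the same M9. Bleach gravid adults and hatch the eggs in fresh sterile buffer or on clean plates.
3. The bacterial cultures were contaminated. With every clone affected, suspect the shared LB or antibiotic. Restreak from the glycerol stocks onto ampicillin and tetracycline, then grow single colonies in fresh LB with ampicillin or carbenicillin alone.

To tell these apart, incubate a few unseeded plates from the bad batch, fresh plates seeded with your cultures but no worms, and fresh plates with clean bacteria plus your unbleached worms. Also spot your M9, LB and any FUdR stock onto plain LB agar. Keep everything at 25°C for a week, since the slime was slow to appear. Whichever grows it points to the source.

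I wouldn't wait for that result. Replace the reagents, bleach the worms and wipe down the boxes and incubator now, then restart with a few worm-free plates alongside as an early warning. Seed in small batches and transfer to fresh plates every two days during the first week. If the slime returns, thaw fresh worms and borrow plates from another lab to isolate the remaining source.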